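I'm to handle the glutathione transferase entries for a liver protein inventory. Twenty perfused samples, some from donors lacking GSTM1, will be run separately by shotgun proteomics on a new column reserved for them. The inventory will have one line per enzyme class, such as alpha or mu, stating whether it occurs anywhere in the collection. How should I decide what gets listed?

Blood proteins swamping the runs would be the usual concern, but the tissue is perfused. My attention goes to making presence calls among close relatives when some donors lack one. Faint signal can be attributed to a source that doesn't contain the target, and a low threshold then declares it present. A GSTM1-null liver can pass a two-peptide rule, perhaps through carryover or confusion with another mu enzyme. Donor-level calls would need coverage and abundance together, or same-batch negatives if multiplexed.

For that error to matter, though, my answer must name a member or a donor, and it names neither. A peptide carried over still comes from this collection. A spectrum misassigned from GSTM2 still comes from the mu class. Either could happen without changing the entry.

I'll search the runs together, filter at the usual 1% false discovery rate at peptide and protein levels, and list each class supported by at least two peptides specific to that class.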